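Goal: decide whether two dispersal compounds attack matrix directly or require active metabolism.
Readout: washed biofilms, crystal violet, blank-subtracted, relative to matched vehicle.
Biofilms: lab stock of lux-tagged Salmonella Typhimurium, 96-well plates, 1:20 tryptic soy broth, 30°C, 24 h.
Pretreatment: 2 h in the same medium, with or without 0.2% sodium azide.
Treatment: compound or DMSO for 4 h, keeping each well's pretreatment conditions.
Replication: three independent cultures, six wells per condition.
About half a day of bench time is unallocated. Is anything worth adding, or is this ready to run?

After 24 hours in dilute broth, a Salmonella cell inside the biofilm is probably short of nutrients and may be short of oxygen. Then the pretreatment arrives. If that medium is fresh, it brings a little glucose and peptide along with the azide. Azide inhibits respiration, but Salmonella has a relatively azide-tolerant bd oxidase and can also make ATP by fermentation. The cell may stop growing while retaining enough energy to signal and alter its attachment.

Two hours later, the compound arrives. Because you keep azide present, recovery after washout is not a concern. Any loosening caused by azide, DMSO or the liquid changes also appears in the matched vehicle wells, and three cultures with six wells each should reasonably handle washing variation. However, the cell now has four hours to respond using whatever metabolism remains.

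At staining, a biofilm that dispersed using that residual energy looks just like one whose matrix was chemically attacked. Loss of dispersal under azide would be informative, but continued dispersal would be ambiguous, and that is precisely the result you would want to call direct action. Nothing listed shows that these biofilms actually shut down.

Your strain offers a cheap way to look. Light production from the full lux operon needs ATP and reducing power, so it reports on the attached cells without disturbing them. It also needs oxygen, which means darkness cannot prove complete inactivity, but a persistent glow would show that the block is incomplete.

I would spend the free time reading luminescence from spare biofilms with and without azide, against medium blanks, at two and six hours, including the usual liquid change. If untreated wells are bright and azide wells are near background at both times, run as planned and take continued dispersal as support for direct action. If substantial light remains, replace azide with a stronger block, such as CCCP in carbon-free buffer with matched buffer controls, and require it to extinguish the signal before testing the compounds.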